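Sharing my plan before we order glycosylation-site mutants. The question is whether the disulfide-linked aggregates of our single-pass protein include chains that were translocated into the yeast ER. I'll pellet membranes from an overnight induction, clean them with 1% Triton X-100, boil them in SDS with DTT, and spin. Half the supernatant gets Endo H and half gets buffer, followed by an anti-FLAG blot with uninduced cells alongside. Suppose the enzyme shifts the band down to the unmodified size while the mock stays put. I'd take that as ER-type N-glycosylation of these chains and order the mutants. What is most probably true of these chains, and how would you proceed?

Endo H removes high-mannose N-glycans, and yeast attaches those in the ER lumen. A real shift therefore means that the modified part of the chain reached that compartment. Yeast Golgi glycans generally remain sensitive too, so this would not show where the chains ended up, but the question only asks whether they entered.

Could something else produce the shift? Proteolysis in the extract is unlikely after boiling in SDS and should also affect the mock, while a contaminant in the enzyme would have to trim the protein to just its unmodified size. O-linked mannose would not be removed. The uninduced lane addresses antibody background, and both halves receive the same DTT, so reduction cannot explain their difference. The residual GlcNAc at each site is too small to matter much on the gel.

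That leaves whether the band represents the aggregates. Triton should remove most ordinary membrane protein, and a shift of the whole band is hard to blame on a trace of glycosylated contaminant. Insolubility alone does not demonstrate disulfide bonding, and this reducing gel cannot either, but I take the disulfide-linked aggregates as the established starting observation. Their formation also fits exposure to the oxidizing ER. Even if some bonds formed after lysis, the glycans would still record entry.

These chains were very probably translocated, at least across the segment bearing the glycans, and N-glycosylated in the ER. I would run the experiment as described and order the mutants if the band shifts.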